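To simulate hydrocarbons fusing into graphene ribbons inside a nanotube, modellers weaken the carbon–hydrogen bond. A little weakening permits fusion. Too much strips the hydrogen that keeps ribbon edges flat, and the carbon curls into cages. In general, an adjustment that starts a process can spoil it when taken further.

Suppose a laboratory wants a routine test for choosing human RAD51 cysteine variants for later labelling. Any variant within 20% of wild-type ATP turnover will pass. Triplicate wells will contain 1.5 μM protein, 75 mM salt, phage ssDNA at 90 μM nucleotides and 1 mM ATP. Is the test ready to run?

Notice that a promoting ingredient is set high with no gentler comparison, so any downturn would go unseen.

| Role | Simulation | Assay |
|---|---|---|
| Drive | Bond weakening | DNA per protomer |
| Wanted output | Flat ribbons | Full turnover |
| Overshoot | Cages | Slower wild type |

At 60 nucleotides per protomer, the benchmark will read low and impaired variants could pass. Only the pattern is shared, since the cause of RAD51's decline is unestablished.

Remember that wild-type activity crests and then drops with added ssDNA, which can conceal a nearly twofold deficit. Before running the test, lower DNA to 4.5 μM nucleotides, three per protomer. Titrate each protein from 0 to 30 per protomer and compare peak heights. Compare positions too, and send any variant that peaks at more DNA for an independent binding assay.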